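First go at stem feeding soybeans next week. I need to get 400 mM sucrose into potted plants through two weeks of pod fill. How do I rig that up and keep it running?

At 400 mM, I'd feed through a cut leaf stalk dipped in a small tube. A cotton wick through the stem is the usual rig, but from about 300 mM sugar can crystallize along the thread even when it's covered. Stalk uptake varies with species, so set up three or four spare plants now to check that yours keep drinking and don't shed the leaf.

Make the sucrose at 137 g per liter, filter sterilize it and keep it refrigerated. Stake a filled 5 mL tube beside a healthy leaf at or just below the pods you care about. Cut off the terminal leaflet with a clean blade, keep the other two, and immediately immerse the cut central stalk, or rachis. If it's too short to reach, remove all three leaflets and use the petiole. Seal the tube mouth with Parafilm, leave a pinhole vent and cover the tube with foil.

Weigh and top up daily to keep the tip submerged, using a plantless rig to correct for evaporation, and swap in clean tubes and solution every two days. Each milliliter delivers 137 mg of sucrose. After a week, trim off 0.5 cm to renew the surface and reimmerse at once. If uptake halves in similar weather, recut sooner, and if that fails, move up a leaf. Stickiness or ants usually mean a leak, which will look like uptake in your records.

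Give controls water and the same wounds and recutting. They will probably drink more, so report the amounts delivered. Keep all the pots well watered, too, since drought would confound seed filling.

If stalling persists and the concentration is negotiable, try 200 mM through two wicks of boiled, prewetted cotton, sewn through a lower internode and sleeved in sealed tubing. If you need many grams per plant to shift seed yield, pressurized injection is the better choice and is established in soybean. Seal a needle into the stem, connect it by bubble-free tubing to an upright syringe, and gradually weight the plunger until it flows without leaking. It takes more tending, but can deliver considerably more.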